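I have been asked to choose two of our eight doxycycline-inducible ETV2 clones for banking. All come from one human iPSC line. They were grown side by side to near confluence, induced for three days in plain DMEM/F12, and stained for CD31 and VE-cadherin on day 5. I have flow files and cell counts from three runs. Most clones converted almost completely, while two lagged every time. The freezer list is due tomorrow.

Scores like these arise from the factor and its culture conditions acting together. A capable factor can look weak when those conditions are wrong, as SOX17 can without sparse day 2 replating, or ETV2 in LaSR basal. If I were ranking different factors, I would test passaging and base medium first.

But every clone here carries ETV2 and was induced in plain DMEM/F12, which supports nearly complete conversion without passaging. I can take the scores as they stand. I will average the double-positive fractions, check cell counts and bank the best two.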